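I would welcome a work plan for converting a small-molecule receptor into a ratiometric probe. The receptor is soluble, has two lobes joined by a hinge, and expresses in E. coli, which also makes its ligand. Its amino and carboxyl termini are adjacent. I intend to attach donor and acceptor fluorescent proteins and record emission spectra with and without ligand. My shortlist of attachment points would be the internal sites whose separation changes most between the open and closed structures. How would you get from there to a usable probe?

Your spectra arise because an excited donor passes some energy to the acceptor, a process called FRET. The amount depends on their distance and their relative orientation, and your shortlist considers only distance.

Add a design with the fluorescent proteins on the two termini. In the hinged ADP-binding protein ParM, this gives a working sensor, with a ratio change of up to about 10% in solution. It also gives more candidates in bacterial screening than insertion into two loops that close by about 20 Å. An advantage in other proteins has not been established, but if yours behaves similarly, your shortlist omits a productive design. A small comparison will tell you.

First, build terminal and insertion libraries from identical pairs. Take mTFP1 as donor and mVenus as acceptor, each in its native form and as four circular permutants, whose relocated ends change how they attach. Crossing them gives 25 pairs per design.

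Next, screen equal numbers with and without ligand at a fixed pH. Use desalted lysates or purified protein, since ligand made by E. coli could already fill the receptor. Retain clones in which one emission peak reproducibly rises as the other falls, accepting either direction.

Retest the leaders as purified proteins, together with a binding-defective mutant. A response from that mutant means the assay needs correcting first. If both libraries are silent, check that the constructs bind ligand and choose new sites.

Then refine the best clones by testing each linker at three, five and seven residues. Verify through donor lifetime that FRET changes reversibly. Titrate the purified probe with ligand, likely competitors and mixtures of them, and calibrate again in the setting where it will be used.

Commit to insertions if they give the stronger confirmed response. If terminal fusions do at least as well, commit to those and their best linkers.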